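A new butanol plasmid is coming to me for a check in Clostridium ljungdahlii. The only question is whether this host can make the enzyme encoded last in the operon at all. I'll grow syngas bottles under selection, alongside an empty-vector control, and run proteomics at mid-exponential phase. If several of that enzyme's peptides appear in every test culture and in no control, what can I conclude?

Anyone would ask whether a native protein could supply those peptides, but their absence from the control would answer that. I pause longer over sampling so early in a culture's life, since what is abundant then may be scarce later. Plasmid expression in these organisms can ebb by stationary phase even with antibiotic, though no one knows why, and strains that begin alike can end up unequal. If I were ranking producers, I'd put my one harvest at the onset of stationary phase.

This plasmid may well fade too. But I'm asked whether the protein can be made, and even its complete disappearance later couldn't undo its having been there.

A positive result would therefore establish that the host translates the last gene. I'll keep the mid-exponential harvest, match the peptides to the expected protein, and report that the enzyme is made if they turn up as supposed.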